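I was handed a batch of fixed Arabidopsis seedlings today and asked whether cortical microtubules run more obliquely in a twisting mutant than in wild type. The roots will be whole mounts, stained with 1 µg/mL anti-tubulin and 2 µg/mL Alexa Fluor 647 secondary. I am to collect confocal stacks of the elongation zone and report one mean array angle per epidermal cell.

Does the secondary need changing? For dSTORM in intact roots, this amount can cause enough background and overlapping blinks to prevent reconstruction. There I would titrate toward 0.04-0.1 µg/mL and check filament continuity myself, since labs report mixed outcomes.

But these are confocal stacks. The pinhole rejects most unfocused light, and nothing depends on isolating single molecules. Extreme dilution would just cost me signal. I will stain at 2 µg/mL as written, check the first slide for clear, unsaturated arrays, and measure angles against each cell's long axis.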